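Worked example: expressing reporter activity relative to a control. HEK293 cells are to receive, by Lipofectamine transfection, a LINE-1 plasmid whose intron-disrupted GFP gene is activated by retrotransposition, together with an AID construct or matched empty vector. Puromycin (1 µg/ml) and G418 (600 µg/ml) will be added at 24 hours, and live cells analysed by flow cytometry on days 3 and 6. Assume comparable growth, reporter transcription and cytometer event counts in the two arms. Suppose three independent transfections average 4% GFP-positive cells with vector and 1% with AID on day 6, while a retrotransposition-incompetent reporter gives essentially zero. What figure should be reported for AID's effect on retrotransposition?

Let's see what this reporter relies on. It was developed in transformed human cell lines, and needs cells that transfect well, splice out the intron, support reverse transcription and integration, and express the new GFP copy. HEK293 cells do all of this. They are also normally sensitive to both drugs, so selection can enrich for cells carrying the plasmids. The incompetent reporter shows that we have essentially no background to subtract.

The method also assumes that our added protein leaves the reporter usable, and AID is a DNA deaminase. Could it simply damage the plasmid? To explain a fall from 4% to 1%, it would have to disable about three quarters of the reporter's output. Plasmid loss or silencing on that scale would reduce reporter transcription, which is comparable between our arms. Point mutations could escape that check, but we would need roughly 1.4 inactivating hits per copy within a few days. That is far more than we would expect from AID's usual mutation rates, so any contribution is probably small. A catalytically inactive mutant would help explore the mechanism, but we don't need it to calculate the effect.

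Could AID-expressing cells instead be dying or being outgrown? That would take a large difference between arms, and we have comparable growth and are counting live cells.

So we divide 1% by 4% and report day 6 retrotransposition as 25% of the empty-vector control, which is a 75% or fourfold reduction with AID in this reporter assay.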